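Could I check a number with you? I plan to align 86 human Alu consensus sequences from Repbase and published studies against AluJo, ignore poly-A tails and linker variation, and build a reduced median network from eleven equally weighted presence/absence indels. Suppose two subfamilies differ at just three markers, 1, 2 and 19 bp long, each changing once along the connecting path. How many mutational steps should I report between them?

Let's draw the two subfamilies at either end of a line and follow an Alu lineage along it. A source element is transcribed, its RNA borrows the LINE-1 machinery, and a copy lands elsewhere in the genome. During copying, or in the long wait between rounds, it gains or loses one base. On another occasion it gains or loses two, and on another a block of nineteen. For the molecule, that block is one event, and in our table it is one column changing state. Its tail and linker change readily along the way, but we have excluded those.

We might wonder whether real elements ever carried these gaps, since we are scoring reconstructed consensus sequences. Each genomic copy collects its own damage after insertion, but those changes are mostly private, so a consensus largely removes them and recovers the source sequence. To alter our count, an error would have to create one of these three particular markers. That is very unlikely for a 19 bp block. It is more conceivable for a single base in a homopolymer in a poorly sampled subfamily, but nothing here points to that.

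Could the lineage have taken hidden steps, gaining a segment and later losing it? Reversals and parallel changes can make a network path longer than the difference between its ends. Here, though, each marker changes once along the path, so we have nothing to add.

So we write 1 + 1 + 1 and report three mutational steps, corresponding to indels of 1, 2 and 19 bp. The 22 bases involved do not set the distance, and a common weight on all markers only rescales the weighted length. We can call them "three indel steps" in the legend to make clear that substitutions were not counted.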